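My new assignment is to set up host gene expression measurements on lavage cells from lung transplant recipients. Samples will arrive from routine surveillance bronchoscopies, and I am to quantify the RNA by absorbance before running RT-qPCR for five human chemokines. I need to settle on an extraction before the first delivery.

I should vortex the cells for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads in RNeasy Plus Mini lysis buffer, then spin and use that kit's eliminator column. Without beads, my lavage RNA might retain bacterial DNA and read too high, as COPD sputum RNA does. In stable COPD sputum, this combination clears detectable DNA and gives better template than repeated DNase, but beads with TRIzol fall short. I will check my extracts by universal bacterial PCR without reverse transcription, and digest only those showing a band against clean blanks.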